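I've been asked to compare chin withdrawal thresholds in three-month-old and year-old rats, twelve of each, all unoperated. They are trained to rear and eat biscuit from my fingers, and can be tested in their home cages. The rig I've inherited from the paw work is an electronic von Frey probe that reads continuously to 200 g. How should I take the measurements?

I'm moving a stimulus from one target to another, which makes me ask whether it is strong enough. A test that stops short of a subject's threshold records nothing, however capable the subject. Paw filaments ending at 15 g do this on the chins of feeding rats, whose thresholds average about 16–32 g, so a filament series has to reach 40 g.

But that failure needs a low stopping point, and my probe has none. Nor is there surgery, after which the uninjured side can drift upward and fake hypersensitivity opposite. I'll use the probe as usual: press steadily while the rat eats, record the force at the flinch, and average repeated readings.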